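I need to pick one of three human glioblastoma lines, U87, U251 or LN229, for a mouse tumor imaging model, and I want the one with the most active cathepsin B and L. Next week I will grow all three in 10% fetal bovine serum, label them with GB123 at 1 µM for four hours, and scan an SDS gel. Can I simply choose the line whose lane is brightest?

Rank the lines by their cathepsin bands instead. Serum-grown glioblastoma cells labeled with GB123 also show a heavy band at roughly 66 kDa that appears to be albumin. The warhead-free analog GB125 labels it strongly too, so overall brightness includes signal that isn't activity.

For every line, prepare a GB123 sample, a matched GB125 sample, and a GB123 sample pretreated with a cathepsin inhibitor. Run them together at equal loading. Disregard bands that are strong with both probes, then measure B and L separately. They sit well below 66 kDa and vanish with the inhibitor. Quenched GB119 would leave just a weak upper band, but it would largely miss cathepsin B.

You may wonder why a probe without a warhead stays with a protein through SDS. That is unknown. The signal probably comes from nonspecific association with albumin in the medium, though leftover reactive dye in the stocks could also account for it. Your choice is the same under either explanation, so take the line with the strongest cathepsin bands into the mice.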